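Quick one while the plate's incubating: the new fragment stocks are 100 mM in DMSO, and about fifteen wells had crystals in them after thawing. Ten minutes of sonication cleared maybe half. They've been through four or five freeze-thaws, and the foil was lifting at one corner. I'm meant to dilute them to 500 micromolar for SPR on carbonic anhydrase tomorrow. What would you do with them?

I'd run the clear wells tomorrow, try once to rescue the rest, and leave out anything that still has crystals. The likeliest cause is water, since DMSO absorbs it quickly through a lifting seal, and wet DMSO plus freeze-thaws brings compounds out of solution. Some fragments may also just be insoluble at 100 mM.

Look at where the bad wells are. If they cluster near the loose corner, blame the seal, and check volumes, since swollen wells suggest water uptake and low ones evaporation. If they're scattered, it's more likely individual solubility.

Today, spin the plate down, reseal it, warm it to 37 °C for 15 to 20 minutes, shake and sonicate again. Dilute stubborn wells to 50 or 25 mM with fresh anhydrous DMSO in the original well, so that you keep the solid and know the concentration. Leave the plate sealed and dry at room temperature overnight and inspect it again in the morning, including the wells that cleared earlier. Remake persistent failures from powder, because their supernatant will be under strength and could give false negatives.

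For the SPR, 500 micromolar from 100 mM gives 0.5% DMSO, and from 25 mM it gives 2%, so bringing all samples and the running buffer to 2% covers everything. Include a solvent correction series, especially as wet stocks will cause small mismatches. Try the fifteen suspects in running buffer today and look for cloudiness after an hour, dropping any cloudy ones to 100 or 250 micromolar. Spin the sample plate before loading and inject the suspects last. A periodic control such as 4-carboxybenzenesulfonamide will show whether the surface is holding up. Distrust responses well above the expected Rmax or ones that don't return to baseline, and confirm hits from fresh solid.

Afterwards, split the stocks into single-use daughter plates with new seals, and always let them reach room temperature before opening.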